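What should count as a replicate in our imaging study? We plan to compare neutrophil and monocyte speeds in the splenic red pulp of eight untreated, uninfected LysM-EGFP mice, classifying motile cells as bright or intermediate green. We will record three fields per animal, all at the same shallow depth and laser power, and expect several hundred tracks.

**Best answer.** Many people would worry that deep neutrophils will look as dim as monocytes, but your fixed, shallow depth addresses that.

Your statistics also depend on intensity standing for identity. Such rules fail when they are carried into a state where other cells express the marker at the same level. With this reporter, established Listeria infection brings splenic neutrophils and monocytes to similar brightness, mixing the groups. That requires a departure from the resting condition, though, and your animals are untreated and uninfected. They are exactly the mice in which bright neutrophils and intermediate monocytes can be distinguished.

Keep your classification and treat the mouse as the replicate. Combine its three fields, calculate a median speed for each population, and analyse the eight paired differences, reporting their mean and confidence interval.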